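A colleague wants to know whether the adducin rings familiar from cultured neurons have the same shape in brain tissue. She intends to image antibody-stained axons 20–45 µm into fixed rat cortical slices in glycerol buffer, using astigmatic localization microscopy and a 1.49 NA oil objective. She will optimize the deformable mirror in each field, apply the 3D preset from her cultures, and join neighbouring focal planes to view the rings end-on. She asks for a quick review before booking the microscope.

**Review.** The culture preset needs to change. At these depths in glycerol-mounted cortex, fixed astigmatism stops giving spots enough ellipticity to report z, even after mirror correction. The rings could look crisp from above while their end-on views are unreliable, and the planes would not join. She might then mistake an optical effect for a difference between tissue and culture.

She should retain the mirror optimization and add astigmatism that grows with depth. To set it, she should simulate the point spread function at every planned depth, using her objective and buffer. The right amplitude is the one that holds the simulated curve of x–y width difference against z constant.

*Is that sure to work?* She can rely on it to restore z encoding and allow stitching in this preparation down to 50 µm. That does not establish absolute axial accuracy. One simulation recipe worth trying, and adjusting, is to model the index mismatch, subtract only the modes her mirror corrects, and match her near-coverslip curve.

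She should book the session and bring an amplitude for each depth.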